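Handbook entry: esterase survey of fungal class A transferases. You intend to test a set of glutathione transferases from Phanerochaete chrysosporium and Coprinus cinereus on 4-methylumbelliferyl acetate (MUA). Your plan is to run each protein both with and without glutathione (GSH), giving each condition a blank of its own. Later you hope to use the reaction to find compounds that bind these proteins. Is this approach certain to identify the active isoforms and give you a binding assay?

These enzymes slowly cleave MUA without GSH, and 5 mM GSH accelerates some isoforms while leaving others undetectable. Scoring both conditions does recover the isoforms that a GSH-only screen misses. It does not guarantee a binding assay for each one.

1. Prepare 200 µL reactions in 30 mM Tris-HCl, pH 8.0, with 2 µM enzyme and 200 µM MUA. Make one set without GSH and one with 5 mM, since either may reveal activity.
2. Include an enzyme-free blank for each set, because GSH itself cleaves MUA.
3. Read every minute for an hour, exciting at 355 nm and detecting at 460 nm. Without GSH, expect only a few turnovers per hour, up to about twenty.
4. Take initial rates. Dilute strongly accelerated isoforms, which can exhaust the MUA within minutes.
5. Score the sets independently. A rate clearly above its blank in either is activity, and only failure in both means inactive.
6. Run enzyme, a mock purification and buffer with 200 µM MUA at 0, 0.1, 0.5, 1 and 5 mM GSH. A GSH-free rate above both controls supports real activity, whereas a matching mock rate points to host esterase.
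7. Examine the net rates in that series. Signal loss probably reflects overlapping MUA and GSH sites, but higher background could look similar. A falling net rate that stays distinguishable from the blank shows suppression, though not its cause. A steady one swamped by a rising blank means masking.
8. Validate the binding readout. Certain small aromatics lower the GSH-free rate of some C. cinereus isoforms, which may report binding, so check for fluorescence quenching and confirm a few by an independent binding method.
9. For isoforms that pass, try screening without GSH, using 2 µM enzyme, 0–500 µM MUA and 0–10 mM ligand.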